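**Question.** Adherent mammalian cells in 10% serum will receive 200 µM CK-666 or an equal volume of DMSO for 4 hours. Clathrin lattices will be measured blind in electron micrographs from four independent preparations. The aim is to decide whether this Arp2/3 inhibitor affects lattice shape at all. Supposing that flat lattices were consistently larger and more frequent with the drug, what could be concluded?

**Model answer.** A solvent effect is the familiar objection, but both groups receive equal DMSO. Less obviously, the completeness of the block is unmeasured, and a partly disabled protein can do enough to seem unimportant. Thus a gene-disrupting insertion in mice can leave certain retinal cells normal although full deletion affects them, probably because the gene still works a little. CK-666 has this weakness in 2–10% serum, where much branched actin remains. Interpreting a negative result would require 0.1% serum, matched starved controls and scoring of residual branches.

To mislead, however, the remainder must hide an effect or distort an estimate of its size. Here a difference is seen, and only its existence is at issue. Surviving branches could shrink that difference but could not create it. The experiment needs no alteration, and we could conclude that CK-666 favours large, flat lattices under these conditions, consistent with a role for Arp2/3.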